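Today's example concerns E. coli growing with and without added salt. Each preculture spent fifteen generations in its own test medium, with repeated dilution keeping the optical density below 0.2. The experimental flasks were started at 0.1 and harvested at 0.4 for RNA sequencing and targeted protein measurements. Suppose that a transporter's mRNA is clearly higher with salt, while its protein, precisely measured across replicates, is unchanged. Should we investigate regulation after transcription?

Bacterial mRNA turns over in minutes, but most proteins stay until growth dilutes them. Our inherited share of biomass is starting density over harvest density, or one quarter, so we should ask what that quarter contains.

Had it come from stationary overnights, I would worry. An untreated overnight can accumulate metabolites that induce the treatment's own target genes, even more strongly than in the treated overnight. The control then inherits enough protein to hide real induction. That can happen with matched media, and with genes outside the classic stationary-phase response.

But look at these precultures. They stayed below 0.2 for fifteen generations, growing exponentially in their test media. Any protein from an earlier stationary phase has been diluted about thirty-thousandfold. The inherited quarter already reflects steady growth in each condition, so the early harvest does no harm.

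We can therefore compare the RNA and protein ratios as usual. Yes, post-transcriptional regulation is a reasonable reading, and our next step is to measure the transporter's translation and degradation rates.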